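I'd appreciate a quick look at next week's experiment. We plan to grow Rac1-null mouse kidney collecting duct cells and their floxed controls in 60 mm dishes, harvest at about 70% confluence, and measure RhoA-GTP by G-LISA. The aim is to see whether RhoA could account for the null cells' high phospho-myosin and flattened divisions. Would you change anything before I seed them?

Seed three sets per genotype. Your planned harvest will make RhoA look normal, yet these null cells exceed controls once arrested in G2 with RO-3306.

Give one set 2 µM RO-3306 for 20 hours. Arrest another at G1/S with 2 mM thymidine (18 hours on, 9 off, 18 on), and leave the third cycling. Lyse the G2 dishes without any recovery time, because released nulls reach mitosis sooner than controls. Compare null with floxed cells within each set, and make your call on RhoA with the G2 pair in hand.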